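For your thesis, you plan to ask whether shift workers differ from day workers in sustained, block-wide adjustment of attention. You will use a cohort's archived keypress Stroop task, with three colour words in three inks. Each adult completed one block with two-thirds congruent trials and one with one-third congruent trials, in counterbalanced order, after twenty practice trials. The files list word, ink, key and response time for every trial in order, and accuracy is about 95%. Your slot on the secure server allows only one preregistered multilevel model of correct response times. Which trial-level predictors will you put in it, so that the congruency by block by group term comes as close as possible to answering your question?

With three words and three inks, and assuming balanced pairings, the one-third congruent block makes every combination equally likely. In the other block, each word appears in its own ink four times as often as in either alternative. So changing the proportion also makes words predict keys, and alters what people have just encountered.

Incongruent trials follow incongruent trials more often in the low-congruency block. Brief adjustment after conflict could therefore masquerade as a sustained setting, which calls for previous congruency and its interaction with current congruency. The small stimulus set also produces frequent word and ink repetitions, with complete repeats tending to be fast and partial repeats slow.

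A word can also retrieve whichever key accompanied it last, even several trials earlier. That key will be right more often for congruent trials in the mostly congruent block, mimicking my effect, although results are mixed across laboratories on how much of the effect this retrieval explains. I can reconstruct this history from the files, and it varies within each condition, so it is estimable. The designed word-key probability, by contrast, is fully determined by congruency and block, so entering it would make my target inestimable.

Errors are too rare to dominate, though slowing afterwards is cheap to model. Twenty practice trials will leave some learning, but counterbalancing keeps that largely apart from block type. I would omit previous response time, since it partly reflects the sustained state I want to measure.

My model of log response time will include congruency by block by group, previous by current congruency, word repetition by ink repetition, whether the word's last occurrence involved the currently required key by the log lag since then, previous error, and trial position. Every history term will also interact with group, because otherwise differences in memory could leak into my target. I will check estimability on simulated sequences before registering. I am fairly confident this is close to the best available, although accumulated word-specific learning could still contribute to any difference.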